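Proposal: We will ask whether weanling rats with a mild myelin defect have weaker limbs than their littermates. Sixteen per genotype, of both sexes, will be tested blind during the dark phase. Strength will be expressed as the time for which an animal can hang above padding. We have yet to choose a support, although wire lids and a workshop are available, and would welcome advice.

Review: Your measure records that an animal succeeded, but not by what means. Where two means exist, damage to one can pass unnoticed. Non-replicating HIV particles opened with too little of a pore-forming peptide, for example, still make DNA without their usual stabilising molecule, possibly because leftover membrane holds the core together.

A wire lid could give weak animals similar help. Impaired mice can hang from one as long as controls, probably by staying still with hind paws hooked and tail wrapped. I suspect that young rats can too, in which case you would miss real weakness, however many you tested.

Please film a pilot on the lids and score movement, hooking and tail wrapping. Also try a single rod too narrow to walk on, where animals must lift their hindquarters and travel. Mice get 3 mm, so adjust until most control rats manage after practice. Give three 60-second trials, counting arrival at an end post as success. If mutants hold the lid differently, or most animals reach its cutoff, adopt the rod.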